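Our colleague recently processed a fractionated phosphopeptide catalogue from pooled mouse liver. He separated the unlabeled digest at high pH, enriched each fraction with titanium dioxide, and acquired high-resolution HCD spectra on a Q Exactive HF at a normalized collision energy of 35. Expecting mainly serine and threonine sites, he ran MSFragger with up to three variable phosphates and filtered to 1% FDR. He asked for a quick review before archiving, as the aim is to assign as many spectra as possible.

His search is valid, but it probably leaves many identifiable spectra unassigned. It looks for phosphate-bearing fragments after collisions strong enough to remove most phosphates. Simply adding labile offsets would recover only part of the shortfall, because the intact forms would remain as candidates while contributing little evidence. Using offsets with no variable phosphate at all should beat that mixture by something like 15%.

We recommend disabling variable phosphorylation and rerunning in labile mode. Offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y preserve his three-phosphate limit. He should enable delta mass localization, enter −18.01056 as the fragment remainder, keep neutral loss removal, and specify no diagnostic or peptide remainder ions. Shifts should be reported as variable modifications, validated by Percolator at 1% FDR, and localized in PTMProphet's lability mode with the phosphoric acid loss omitted.

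Margins may differ on his instrument, so he should first try variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 on representative fractions at equal FDR, comparing matches, unique peptides and localized sites.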